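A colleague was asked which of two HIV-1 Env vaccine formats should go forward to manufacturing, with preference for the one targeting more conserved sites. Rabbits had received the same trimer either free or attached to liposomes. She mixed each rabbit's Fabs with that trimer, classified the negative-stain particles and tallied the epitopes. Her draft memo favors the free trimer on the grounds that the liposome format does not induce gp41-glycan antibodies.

The memo could reject a format for lacking antibodies that it actually induces. With only the immunogen as a probe, a subdominant gp41 response can go undetected throughout a group. If the formats favor different dominant antibodies, their maps could differ even though both elicit the response in question.

Before approval, she should map all rabbits from both arms on a second stable, native-like trimer. It should be related to the immunogen, new to the animals, conserved at the gp41 site and recognized in ELISA. Each probe needs its own complex, with matching conditions and similar particle counts, and disassembly should be recorded.

The revised memo should compare formats three ways: on the immunogen, on the new trimer and on each rabbit's combined epitopes. The original maps stay because the new probe may lose apex responses. If the gap closes, failure to elicit cannot justify the manufacturing choice. This precaution has a small evidence base, so she should also repeat the original complexes and test persistent negatives by competition.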